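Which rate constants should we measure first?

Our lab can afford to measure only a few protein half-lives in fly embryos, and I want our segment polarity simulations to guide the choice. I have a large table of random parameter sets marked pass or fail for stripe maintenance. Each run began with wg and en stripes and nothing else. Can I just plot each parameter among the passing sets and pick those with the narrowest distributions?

Those plots could point you toward rates that matter only for surviving your artificial start. Embryos have ci and ptc products before en appears, whereas your cells must build up CN quickly enough to stop WG from activating en in the wrong place. Your passing sets are filtered for that ability, and may omit most of those that would succeed from a realistic background.

Regenerate the labels before choosing experiments. For every row, take the ci, CI, CN, ptc and PTC equations alone, with EN and HH absent, and solve for zero net change. Do this by root finding from a few different guesses, since these equations can oscillate when integrated. Load that row's solution into all non-en cells, including the wg stripe. In en cells the five remain at zero. Keep the original stripes, leave hh off and rerun.

Now overlay the old and new distributions and report both pass fractions. A constraint that disappears probably reflected start-up, while one that persists is a better candidate for measurement. Expect perhaps several times as many passes, but treat that as a rough guide from one model, and remember that steady state only approximates early expression.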